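A hasty reader would take fading calcein fluorescence in a zebrafish jaw for lost bone mineral. But this bone dye also enters dead cells capping small skin spikes, and shedding those caps dims the signal. A label trusted for one target can have additional targets in a new location.

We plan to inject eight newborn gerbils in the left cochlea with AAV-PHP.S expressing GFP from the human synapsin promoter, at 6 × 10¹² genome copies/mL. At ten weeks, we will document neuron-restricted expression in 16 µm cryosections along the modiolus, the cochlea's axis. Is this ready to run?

The plan trusts a label's exclusivity while barely sampling its other possible targets, so extra labelled cells could go unnoticed.

| Role | Jaw | Cochlea |
|---|---|---|
| Trusted label | Calcein | Promoter-driven GFP |
| Intended target | Bone | Spiral ganglion neurons |
| Additional target | Skin caps | Inner hair cells |
| Inadequate view | Image merging depths | Section catching few hair cells |

As written, it could wrongly certify the vector as neuron-specific. With this promoter and capsid, neonatal injection can label most of a gerbil's inner hair cells, perhaps owing to high local dose. Whereas skin caps should be masked out, these cells need counting.

Change the histology to 220 µm vibratome sections perpendicular to the modiolus. Keep one per turn showing the hair cell row and its neurons. Stain for GFP, calretinin (hair cells) and parvalbumin (neurons), and report the positive fraction of each population.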